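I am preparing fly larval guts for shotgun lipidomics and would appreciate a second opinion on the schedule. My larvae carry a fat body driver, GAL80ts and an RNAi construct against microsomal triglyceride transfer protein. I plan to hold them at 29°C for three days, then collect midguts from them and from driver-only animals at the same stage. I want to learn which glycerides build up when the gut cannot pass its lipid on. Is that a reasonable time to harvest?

Yes, keep the three-day induction. Harvesting within hours matters when the block is dominant-negative dynamin in enterocytes, where the early droplet build-up has largely faded after a day. Your construct targets microsomal triglyceride transfer protein. Depleting it curtails lipoprotein production, and the resulting retention in the gut persists. A shift of only a few hours would probably leave too much protein and circulating lipoprotein to give a clear effect.

Proceed in the ordinary way. Give both genotypes the same food and temperature history, and match their developmental stage at dissection, since the knockdown may slow growth. Confirm that the RNAi has worked, and stain a few sibling guts with Nile red to see the loading. Measure total triglyceride in spare guts so that you can add a suitable amount of internal standard. Then extract independent pools, normalise to polar lipid, and compare both glyceride totals and species proportions with the controls. You can read an excess in the knockdown as lipid retained through impaired export.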